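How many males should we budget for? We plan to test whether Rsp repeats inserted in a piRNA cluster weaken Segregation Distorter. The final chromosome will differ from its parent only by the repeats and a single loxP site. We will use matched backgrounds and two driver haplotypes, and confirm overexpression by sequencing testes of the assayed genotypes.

Replication helps only if the allele gives a fair test, so I first checked what else enters the cluster. A strong marker promoter left there can mask an insert's effect even when its small RNAs are overexpressed, possibly by changing how they are made or routed. More males would never fix that. But your chromosome contains no marker, and a lone loxP site supplies no such promoter, so go ahead with it.

Budget at least ten males per genotype. Measure w, the ratio of driver to non-driver progeny from heterozygous females. For each male with D driver and N non-driver progeny, calculate D/(D + wN), and compare insertion with parent separately for each haplotype.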